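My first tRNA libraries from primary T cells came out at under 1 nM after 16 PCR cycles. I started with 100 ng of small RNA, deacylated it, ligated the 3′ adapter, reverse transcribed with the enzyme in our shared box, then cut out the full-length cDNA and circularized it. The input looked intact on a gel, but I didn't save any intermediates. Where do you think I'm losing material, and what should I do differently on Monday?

My best bet is reverse transcription followed by the full-length gel cut. If the shared enzyme is an ordinary MMLV type, it stalls at tRNA modifications such as m1A58 and m1G37, so you probably left most of your cDNA in the gel.

On Monday, use Induro or TGIRT under mim-tRNAseq conditions, with low salt buffer at 42 °C overnight. Cut out everything from about 15 nt above the unextended primer through full length, since circularization captures truncated cDNA too. If you can't get the enzyme in time, the wider cut alone should help, although short reads will be harder to assign.

The next suspect is ligation. Clean up after deacylation, repair the ends with T4 PNK, and use at least a twofold molar excess of preadenylated adapter (100 ng of tRNA is about 4 pmol). Ligate with truncated T4 RNA ligase 2 in 15 to 25% PEG 8000, without ATP, for three hours at 25 °C. After that come gel recovery and circularization. Crush the slice, elute overnight and precipitate with glycogen. Check that your RT primer has a 5′ phosphate, because it cannot circularize without one, and give CircLigase two to three hours at 60 °C.

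Run plentiful cell line RNA first, alongside an unmodified RNA oligo, and save 10% after each step for a denaturing gel stained with SYBR Gold. Little adapter shift points to ligation. Short cDNAs from tRNA but full-length product from the oligo point to modification stops. Good cDNA with poor amplification points to recovery, circularization or the PCR primers. Choose the cycle number with a small test PCR, expecting roughly 12 or fewer when things work.

Keep the existing libraries and check them on a Bioanalyzer. If they are the right size with little adapter dimer, concentrating them may give you enough for a shallow run, though they will favor easily copied tRNAs.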